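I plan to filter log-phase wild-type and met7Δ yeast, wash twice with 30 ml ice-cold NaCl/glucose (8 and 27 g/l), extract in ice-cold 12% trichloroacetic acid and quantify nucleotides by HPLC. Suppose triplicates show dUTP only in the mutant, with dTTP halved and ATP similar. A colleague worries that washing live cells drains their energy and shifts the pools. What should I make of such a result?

Your colleague's mechanism is real, since nucleotide pools turn over quickly and yeast deprived of sugar can lose ATP rapidly. Your wash, however, contains about 150 mM glucose, is ice-cold and should be brief on a filter, after which the acid stops metabolism. Glucose particularly matters for met7Δ cells, which lose respiratory function and depend on fermentation. To explain your result, washing would have to halve dTTP and generate dUTP in the mutant alone while leaving its ATP similar to wild type. Energy depletion should instead lower triphosphates broadly and raise ADP and AMP. Similar ATP does not exclude a modest loss in both strains, but a shared loss would not create this difference.

You might also wonder whether the dUTP comes from deamination of dCTP during acid extraction. That reaction is very slow on ice, and it would affect both extracts, so the wild type argues against it. Provided the peak matches a dUTP standard, I see little reason to doubt it.

The pattern also fits the biochemistry. Met7 adds the polyglutamate tails that folates need for retention and efficient use. Without it, thymidylate synthase is short of its folate cofactor, so less dUMP becomes dTMP. The dTTP pool falls, while accumulated dUMP is phosphorylated to dUTP faster than Dut1 can remove it.

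I would take the result as a real rise in the dUTP/dTTP ratio in met7Δ, consistent with impaired thymidylate synthesis, and keep the protocol. Report wild-type dUTP as below your detection limit, which makes any fold increase a lower bound, and use ratios to ATP or total NTPs to allow for differences in cell size. Keep the time from filtration to acid short and matched. If your chromatograms resolve ADP, a high ATP/ADP ratio in both strains would answer your colleague without another experiment.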